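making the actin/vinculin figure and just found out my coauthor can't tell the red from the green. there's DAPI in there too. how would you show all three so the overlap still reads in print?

I'd make vinculin green, actin magenta and DAPI a dim blue, with each channel also shown in grayscale beside the merge. Green and magenta stay distinguishable for most people with red-green color blindness, and their overlap tends toward white.

1. In Fiji, open the original as a composite and reassign the lookup tables, which leaves the data unchanged.
2. Adjust each channel linearly, using the same limits across conditions. Overlap only looks white where both signals are similarly bright.
3. Lay out actin, vinculin, DAPI and the merge, labeled in words. If blue gets confused with magenta, replace DAPI in the merge with a thin nuclear outline.
4. Add an enlarged inset of a few adhesions. Vinculin sits at stress fiber ends and overlaps only partly, so an intensity profile along one fiber, with solid and dashed lines, makes the point even in black and white.
5. Export at 300 dpi or more and check a CMYK proof, since bright green and blue dull in print.

If the merge prints muddy, try cyan actin and yellow vinculin with outlined nuclei. Preview an RGB copy with Fiji's Simulate Color Blindness command, then hand your coauthor a printout at final size.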